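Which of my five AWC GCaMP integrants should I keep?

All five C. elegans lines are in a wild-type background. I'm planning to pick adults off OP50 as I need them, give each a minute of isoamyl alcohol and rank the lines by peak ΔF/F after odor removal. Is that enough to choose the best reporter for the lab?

Best answer: Put the worms on unseeded plates first, or you could discard a good reporter. Adults straight off food show no evident removal peak, whereas starved ones respond. This hasn't been consistent from lab to lab, so try about ten of each from one line in a single sitting. If starvation helps, test a few durations and settle on a reliable one. Stagger transfers so all five lines get equal time off food, chip time included. Then keep the healthy line with the clearest, most repeatable response.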